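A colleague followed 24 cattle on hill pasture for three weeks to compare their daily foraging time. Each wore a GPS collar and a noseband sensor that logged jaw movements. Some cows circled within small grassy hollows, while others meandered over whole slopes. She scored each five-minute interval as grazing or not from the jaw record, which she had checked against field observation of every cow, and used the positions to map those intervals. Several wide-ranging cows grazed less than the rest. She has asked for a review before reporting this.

Her analysis is suitable, and she can go ahead.

A mixture of tight circling and wide meandering causes trouble when foraging is inferred from step lengths and turns. A pooled hidden Markov model with a single search state may assign the meandering to transit, so animals that search broadly seem to forage less. In that situation, the budgets should first be compared with those from a pooled model of focused search, broad search and transit.

Here the grazing labels come from the jaws. A cow that crops grass while drifting across a slope is counted just as one standing in a hollow is. The shape of her path never enters the classification, so an extra movement state would have nothing to correct.

The remaining work is the ordinary kind.

1. Confirm that the collar and noseband clocks agree, so that grazing is mapped to the right places.
2. Mark intervals without a usable jaw record as missing. Counting them as non-grazing would penalise cows whose sensors dropped out. Intervals lacking only a position can stay in the budget and be left off the map.
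3. For each cow and day, divide grazing intervals by all valid intervals. Use nearly complete days, because grazing follows a daily rhythm.
4. Report each cow's mean and its uncertainty, together with the agreement between sensor scores and field observations.
5. Test the association with ranging in a mixed model with a random intercept for each cow, since repeated days from one animal are not independent.
6. Map the grazing intervals for each animal to show which parts of the hill it used.

If the difference holds in that analysis, she can state that the wide-ranging cows spent less time grazing. She should keep the claim to time, because bite size and bite rate also determine how much they ate.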